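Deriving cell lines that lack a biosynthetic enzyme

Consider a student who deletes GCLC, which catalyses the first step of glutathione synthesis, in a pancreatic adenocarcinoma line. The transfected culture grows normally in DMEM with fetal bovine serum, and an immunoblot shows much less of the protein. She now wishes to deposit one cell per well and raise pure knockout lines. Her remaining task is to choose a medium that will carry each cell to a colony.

The usual approach is to block ferroptosis, because GPX4 consumes glutathione, but this treats the wrong kind of death. These knockouts die mainly by apoptosis, without accumulating lipid peroxides. Glutathione ethyl ester is also an unsafe choice, as it need not restore the intracellular pool.

The student should instead supply two thiols together. Reduced glutathione is freshly dissolved in water and added to 3 mM (0.92 mg per mL of medium), and 55 mM β-mercaptoethanol is diluted 1:550 to give 100 µM. Both remain present from sorting onward. Omitting β-mercaptoethanol seems harmless for four days, but almost no colonies follow. Even properly fed knockouts clone slowly and remain low in glutathione, so small colonies deserve sequencing and immunoblotting.

The evidence is narrow, and reports from different laboratories conflict. She should therefore remove the supplements from a sample and track survival and BODIPY C11 oxidation for 96 hours. Partial rescue by 20 µM Q-VD-OPh, with none by 10 µM vitamin E, supports apoptosis. Rising peroxides with vitamin E rescue call for added ferroptosis protection.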